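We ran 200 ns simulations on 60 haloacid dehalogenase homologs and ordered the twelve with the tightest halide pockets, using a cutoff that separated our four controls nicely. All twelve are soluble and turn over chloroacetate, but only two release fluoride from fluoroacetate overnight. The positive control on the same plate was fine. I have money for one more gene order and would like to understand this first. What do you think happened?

Most likely your filter didn't select for defluorination, because simulated pocket compactness doesn't reliably distinguish defluorinators from dechlorinases. Specificity depends partly on residues outside the active site, probably including the C-terminus, and classical simulations don't measure the reaction barrier. Four controls can easily separate by chance, so two hits may simply be the background rate. Some negatives could also just be slow.

Before ordering, I would do the following:

1. Retest the ten with tenfold more purified enzyme and 10 and 50 mM fluoroacetate, at pH 7.5 and 9. Use a fluoride electrode or ion chromatography with matched enzyme-free blanks. New positives would mean the first assay was limiting.
2. Measure initial chloroacetate rates before and after a night at assay temperature. If your hits are just the fastest or most stable enzymes, you may be seeing little difference in specificity.
3. Drop the cutoff and rerank the remaining 48. A tree won't suffice, since defluorinators don't form their own clade. Align the candidates with every assayed homolog you can find, including your own, keeping the termini. One-hot encode the variable columns and train a random forest on the positives and negatives. This approach is only lightly validated, so check that it beats a nearest-homolog guess on held-out sequence clusters.

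I'd spend about two thirds of the order on varied high scorers and the rest on diverse homologs. If neither method predicts well, choose for diversity throughout. If a hit has a close nondefluorinating relative, use a few slots to give that relative the hit's active site residues, its last 40 or so residues, and both, since matching the active site alone may not transfer defluorination.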